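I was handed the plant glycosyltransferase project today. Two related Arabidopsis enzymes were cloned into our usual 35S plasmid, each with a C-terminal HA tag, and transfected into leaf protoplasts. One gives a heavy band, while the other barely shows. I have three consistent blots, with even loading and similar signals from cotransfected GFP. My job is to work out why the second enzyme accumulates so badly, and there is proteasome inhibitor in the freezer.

The inhibitor is tempting, but what do I actually know? Every blot used one backbone. I am assuming that it treats both inserts alike, yet a vector can hold back one coding sequence far more than its relative. Repeats would reproduce that faithfully, and GFP only tells me that DNA got in.

So I need cloning first. I will read our plasmid maps from promoter to start codon, pick one with a different 5′ untranslated region, and move both genes over, preserving their tags and immediate start codon context. Then I will transfect all four constructs together, using two DNA preparations of each, and blot lysate dilutions so that every band is quantifiable.

For each backbone, I want R = weak enzyme / strong enzyme, corrected for loading. If R shifts consistently, relative expression depends on the vector. If it nears one, I may have no defect to explain. If the gap holds, mRNA and turnover experiments become worth my time.

Evidence for this effect is narrow, and I don't know how common it is in protoplasts. These four constructs will test it for my pair.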